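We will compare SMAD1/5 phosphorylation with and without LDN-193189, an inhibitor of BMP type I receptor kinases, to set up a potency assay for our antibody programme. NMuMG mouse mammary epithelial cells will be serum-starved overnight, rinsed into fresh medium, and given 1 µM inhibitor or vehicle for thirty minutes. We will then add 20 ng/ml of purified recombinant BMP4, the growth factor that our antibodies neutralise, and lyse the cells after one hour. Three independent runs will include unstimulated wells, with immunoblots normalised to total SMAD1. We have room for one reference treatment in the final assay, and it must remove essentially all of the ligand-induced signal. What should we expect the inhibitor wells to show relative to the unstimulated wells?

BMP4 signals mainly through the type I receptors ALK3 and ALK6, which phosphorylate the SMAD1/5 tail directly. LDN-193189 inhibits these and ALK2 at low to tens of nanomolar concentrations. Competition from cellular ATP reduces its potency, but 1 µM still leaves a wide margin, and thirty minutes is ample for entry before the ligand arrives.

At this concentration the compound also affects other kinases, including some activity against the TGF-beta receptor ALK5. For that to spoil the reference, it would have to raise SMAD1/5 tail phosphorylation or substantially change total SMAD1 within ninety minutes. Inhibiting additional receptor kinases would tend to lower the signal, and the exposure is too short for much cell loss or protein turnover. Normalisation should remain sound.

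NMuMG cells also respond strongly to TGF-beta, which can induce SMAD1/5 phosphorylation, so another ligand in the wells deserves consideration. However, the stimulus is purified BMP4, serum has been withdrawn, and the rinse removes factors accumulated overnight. That leaves little TGF-beta to act during the experiment, and whatever the cells release afresh should contribute similarly to the unstimulated wells. Even if that contribution partly resisted the drug, it would belong to the baseline. The only stimulus being added is BMP4, whose receptors are inhibited with a wide margin at this concentration.

Could the baseline itself mislead? Starvation and the change of medium may shift it, but every well shares those steps. Any BMP secreted by the cells will give a little signal in unstimulated wells and be blocked in treated ones. The inhibitor might therefore reach a slightly lower level than a fully neutralising antibody, which still satisfies the requirement to remove the ligand-induced signal.

Expect phospho-SMAD1/5 in the inhibitor wells to match the unstimulated wells or sit somewhat beneath them. This is very likely to hold across all three runs, so go ahead with the comparison as designed and use 1 µM LDN-193189 as the single reference.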